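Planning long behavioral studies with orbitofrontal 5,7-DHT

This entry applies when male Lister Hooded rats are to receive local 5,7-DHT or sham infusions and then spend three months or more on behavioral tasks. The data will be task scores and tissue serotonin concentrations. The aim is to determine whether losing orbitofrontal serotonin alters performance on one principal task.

1. Schedule the principal task near week three where possible. Expect about a fifth of normal serotonin then. This timing is precautionary, as weaker behavioral effects with later testing are unproven.
2. Include at least five extra lesioned rats and five extra shams per target region in the surgery batch. Terminal tissue alone is inadequate, because after three months even previously impaired rats can assay normally.
3. Match infusions, anesthesia, analgesia, feeding and training. Otherwise, differences between collections might reflect unequal initial lesions.
4. Pick the extra rats randomly and collect tissue as the task starts. This verifies the procedure when it matters. Add a closing collection if depletion must span a long task.
5. Reference the same region in shams, because adjacent medial prefrontal serotonin can increase.
6. Assay the remaining rats after testing and compare percentage depletion across times using confidence intervals. Nonsignificance against sham does not demonstrate recovery.
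7. Correct the procedure if early depletion is weak. If it stays strong, use terminal assays for that protocol and duration. If strong depletion clearly fades, keep the early collection and retain rats with normal terminal values.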